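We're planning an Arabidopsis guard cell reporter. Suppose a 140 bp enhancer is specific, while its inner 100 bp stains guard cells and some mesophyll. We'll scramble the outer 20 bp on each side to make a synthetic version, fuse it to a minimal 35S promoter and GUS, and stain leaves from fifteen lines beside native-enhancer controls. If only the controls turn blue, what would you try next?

Poor substrate penetration is the familiar suspect, but comparable leaves staining in the same batch would make it unlikely. Notice instead that your evidence comes from taking DNA away, whereas your design exchanges it. The two operations leave different joins and spacing, and an excised piece may be active under rules that don't hold at full length.

Mesophyll staining suggests that your inner fragment is regulated differently. Its activity could lead you to clear the scrambled ends of blame and waste a generation screening more transformants.

Worm enhancer DNA can behave this way: the core functions alone but falls silent between mutated flanks. This is unexplained and thinly documented, so treat it as a possibility in plants. In any organism, though, a working core doesn't prove its flanks expendable.

I would restore the native left end and the native right end in separate constructs, and compare these and the double scramble with the three matching deletions. Add a second, unrelated scramble. Score guard cells and mesophyll separately in several confirmed lines each, beside the intact element. If different replacements of an end both abolish staining, keep that end native in your reporter.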